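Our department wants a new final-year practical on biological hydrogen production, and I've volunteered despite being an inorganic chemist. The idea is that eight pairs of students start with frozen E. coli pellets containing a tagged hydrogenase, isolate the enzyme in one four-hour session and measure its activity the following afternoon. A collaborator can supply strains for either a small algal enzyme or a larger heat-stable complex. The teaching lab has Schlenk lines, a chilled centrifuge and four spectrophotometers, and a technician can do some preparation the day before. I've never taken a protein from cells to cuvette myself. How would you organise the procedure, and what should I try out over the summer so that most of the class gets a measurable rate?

Choose the heat-stable complex if your collaborator confirms it tolerates air, as many nickel-iron enzymes do, or survives Schlenk handling, as an iron-iron complex can. The algal enzyme dies irreversibly in oxygen, so it suits only a technician-purified sample handled with fresh dithionite.

Have the technician prepare degassed buffers and gravity affinity columns. Allow an hour for lysozyme lysis, another for heating (try 60 °C for 15 minutes) and spinning, and 90 minutes for the column. For an iron-iron complex, also sonicate on ice under argon with 1 mM DTT, plus 2 mM FMN if it binds flavin. Detergent lysis may leave it purifiable but nearly inactive, so compare activities before substituting that. Refrigerate eluates sealed under nitrogen.

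Next day, with two pairs per spectrophotometer, follow reduction of 1 mM benzyl viologen at 600 nm in warm, hydrogen-saturated pH 8 buffer in septum cuvettes. Add dithionite until faintly blue first, to remove oxygen.

Over the summer, learn the preparation in your collaborator's lab, test overnight survival with and without fresh dithionite and reactivation under hydrogen, then time a novice. Freeze backup enzyme for every pair.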